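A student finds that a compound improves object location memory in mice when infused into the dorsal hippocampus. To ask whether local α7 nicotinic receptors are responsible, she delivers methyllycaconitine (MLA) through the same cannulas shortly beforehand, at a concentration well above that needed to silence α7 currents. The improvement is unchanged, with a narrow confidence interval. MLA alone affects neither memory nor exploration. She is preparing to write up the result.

A failure to block is informative only if the antagonist reached the relevant receptors.

**Question 1. When does an unchanged effect after MLA mislead?**

It can mislead after systemic injection, because little MLA crosses into the brain. At 10 mg/kg, perhaps only one mouse brain α7 receptor in six is occupied. That estimate is tentative and experience varies between laboratories, so anyone injecting MLA should check occupancy by radioligand binding and consider NS-6740, which can approach saturation.

**Question 2. Does that concern apply to these mice?**

No, it does not. She delivered an ample concentration through the cannulas, directly into the tissue that received the compound. MLA never had to cross from blood to brain, so poor penetration gives her no reason to change blockers or repeat the work.

**Question 3. How should she analyze and report it?**

She should proceed as usual, comparing the compound's benefit with and without MLA and reporting the difference with its confidence interval. She can write that the result argues against a requirement for α7 activation at the infusion site.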